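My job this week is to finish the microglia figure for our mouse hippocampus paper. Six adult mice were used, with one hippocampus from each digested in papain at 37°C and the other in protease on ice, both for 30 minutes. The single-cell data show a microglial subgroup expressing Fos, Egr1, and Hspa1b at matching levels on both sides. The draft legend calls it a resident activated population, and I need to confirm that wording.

What catches my eye is that the reference cells spent half an hour alive in protease. Ice dampens transcription, yet heat shock genes can still switch on, as can a separate cold program. Matching levels could mean both sides reacted. Support for that comes from a single system, so I can't guess its size in microglia. For now, the legend must leave the origin open.

I need to distinguish RNA made because of digestion from RNA being made anyway. I'll repeat both protocols across several mice with 10 mM 4-thiouridine in foil-wrapped buffers, keeping to 30 minutes because that is about a hundred times the usual dose. Parallel unlabeled preparations will give background conversions and tell me whether to adjust the concentration. If feasible, I'll also label intact mice for 30 minutes and homogenize the hippocampus straight away. Injection stress and the different cell mixture will limit that control.

Bulk RNA from every arm gets 10 mM iodoacetamide in 50% DMSO and 50 mM sodium phosphate, at 50°C for 15 minutes. Cells go into 80% methanol, then receive 10 mM iodoacetamide overnight at room temperature. Both need a DTT quench before libraries.

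I'll accept T-to-C conversions at quality 20 or more, masking bulk sites with fewer than ten reads or over 25% mismatches so variants don't fool me. Each gene's score is conversions over reference T bases sequenced. Anything at least five standard deviations above the all-gene mean gets checked against the controls. A score high only after digestion implicates our procedure, while one also high in intact mice may reflect quick turnover.

Then I'll subtract single-cell molecules with two or more conversions, regenerate counts, and rerun identical clustering at several cutoffs. If removing induced RNA folds the subgroup into ordinary microglia, "resident" comes out. Otherwise, I'll still note that labeling misses some new molecules and says nothing about earlier dissection stress, RNA decay, or which cells we lost.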